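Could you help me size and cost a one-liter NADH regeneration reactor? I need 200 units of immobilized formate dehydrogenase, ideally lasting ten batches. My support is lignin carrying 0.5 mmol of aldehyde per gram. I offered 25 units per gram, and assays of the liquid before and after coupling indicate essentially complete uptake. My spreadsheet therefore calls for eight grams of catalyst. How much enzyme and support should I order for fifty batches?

Uptake figures like yours arise whenever enzyme leaves the liquid, whether or not it survives on the solid. Lignin captures protein through its hydrophobic backbone as well as through aldehydes. At your low density, much of that backbone is probably exposed and can inactivate the enzyme. Your estimate could be more than tenfold too small, so settle the carrier before ordering.

1. Prepare lignin with about 1.5 mmol/g of aldehyde. This is the change likely to matter most. Couple enzyme to it and to your present material at identical loading and contact time. Support for the density effect is limited, which makes this check worthwhile.

2. Treat a portion of each carrier with sodium borohydride, wash it, and then add enzyme. Substantial uptake shows that binding occurs without aldehydes.

3. Assay the washed catalysts under your reactor conditions and rank them by units per gram. Also calculate recovery, which is bound specific activity divided by free specific activity.

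4. If uptake is high, recovery is poor and the reduced control binds strongly, coat the aldehyde carrier. Incubate it overnight in 10 mg/mL polyethyleneimine at pH 10, reduce with borohydride, and wash. Bind enzyme for one hour in 10 mM phosphate at pH 8, then assay again.

5. That attachment is ionic, so your formate salt may loosen it. Wash a sample with 3 M sodium chloride followed by ethanol, and track the protein on a gel. Release only in ethanol indicates remaining hydrophobic contacts.

6. Reuse the best catalyst to establish its working life, n batches, and its activity in the last batch, A units per gram.

Each charge needs 200/A grams, and you need 50/n charges, rounded up. Multiply these for total support, then multiply by the units offered per gram for total enzyme. Even an improved lignin may retain only around a tenth of the activity, and some enzymes keep almost none, so price another carrier too.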